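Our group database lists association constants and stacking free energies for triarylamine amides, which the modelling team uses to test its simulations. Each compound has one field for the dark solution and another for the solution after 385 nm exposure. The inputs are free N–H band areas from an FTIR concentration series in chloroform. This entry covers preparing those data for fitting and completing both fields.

1. Calculate α = 1 − area/(total concentration × path × integrated monomer absorptivity). Fit only equilibrated dark samples, where α estimates bonding.
2. Enter exposed α values as upper limits and leave their constants blank, because photo-oxidation also depletes free N–H and could exaggerate stability.
3. Never deduct the radical percentage and refit. A few percent of cations can perturb severalfold more molecules, probably through mixed-valence association.
4. Reject bands near 3200 and 1566 cm⁻¹ as justification for fitting, because oxidised species produce them, so they do not establish hydrogen-bonded stacking.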